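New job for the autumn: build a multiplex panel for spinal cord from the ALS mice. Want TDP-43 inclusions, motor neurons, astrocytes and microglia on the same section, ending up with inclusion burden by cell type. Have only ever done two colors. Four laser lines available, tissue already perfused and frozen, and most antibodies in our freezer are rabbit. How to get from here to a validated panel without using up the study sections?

Keep rabbit for TDP-43 and buy the cell markers in other species. I'd use goat ChAT in 488, rabbit TDP-43 in 568, guinea pig Iba1 in 647 and chicken GFAP in 405, with cross-adsorbed donkey secondaries and donkey serum. Abundant GFAP tolerates the weak channel, but this displaces DAPI. Phospho-TDP-43 (pS409/410) gives the cleanest inclusion readout. If you need DAPI to establish cytoplasmic location or count glia, split into two panels on adjacent sections, or use a second staining round.

Develop everything on spare, identically processed cord from a late-stage mutant and a control. Confirm inclusions first, since some models, particularly SOD1, show little TDP-43 pathology.

Titrate each antibody alone at three dilutions, with and without citrate retrieval (80°C, 20 to 30 minutes), and choose one shared condition. Then combine them, checking against single stains imaged in every channel, a secondary-only control and leave-one-out controls. Budget about 40 sections. Lipofuscin mimics inclusions in motor neurons, so include unstained tissue and test a quencher such as TrueBlack.

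Acquire sequential confocal stacks and measure inclusion volume within each cell mask, with mouse as the replicate. Keep an unassigned category, since GFAP misses much of each astrocyte and oligodendrocytes are unlabeled. Run the pilot through the complete analysis before touching study sections.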